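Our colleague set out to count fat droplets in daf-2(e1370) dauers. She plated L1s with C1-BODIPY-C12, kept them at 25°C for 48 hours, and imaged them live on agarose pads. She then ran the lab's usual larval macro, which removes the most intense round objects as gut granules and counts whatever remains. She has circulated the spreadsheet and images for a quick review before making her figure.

The counts need redoing, because the macro probably removed real droplets. Its rule suits late non-dauer larvae, where gut granules label most intensely. In freshly formed daf-2 dauers, most intense round objects are lipid droplets. She should confirm this by imaging daf-2; glo-4 animals, which lack gut granules, beside daf-2 at dauer day 0 with the same dye and settings. If the pattern survives, she should recount with the bright objects included. If it disappears, those objects were probably granules, and she should count droplets in fixed, stained worms.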